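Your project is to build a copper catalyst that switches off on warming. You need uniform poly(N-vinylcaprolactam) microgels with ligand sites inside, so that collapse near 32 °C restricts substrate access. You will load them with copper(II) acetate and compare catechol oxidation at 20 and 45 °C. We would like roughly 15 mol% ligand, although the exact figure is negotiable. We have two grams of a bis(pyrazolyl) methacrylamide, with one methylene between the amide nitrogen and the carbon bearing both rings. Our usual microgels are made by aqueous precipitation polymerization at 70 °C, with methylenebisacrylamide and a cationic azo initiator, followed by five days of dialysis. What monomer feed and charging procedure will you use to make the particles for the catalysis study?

Assuming unsubstituted pyrazoles, the ligand weighs about 245 grams per mole, so we have roughly eight millimoles, enough for several small batches. At 15 mol%, it would make up nearly a quarter of the polymer's mass.

Consider what that loading buys. With very little ligand, the gel should collapse sharply but bind little copper. Adding more supplies sites, but this fairly hydrophobic monomer should also lower and broaden the transition. Eventually the gel is partly collapsed at 20 °C, and extra ligand weakens the switch. Fifteen percent risks that, while five should still give measurable catalysis.

Next comes timing. Methacrylamides generally enter growing chains more readily than vinylcaprolactam does. Charging everything together therefore risks ligand-rich nuclei that hardly swell, or uneven particles. Adding ligand very late would leave sites at the surface, where collapse cannot shield them. Gradual addition during early growth should surround the sites with responsive chains.

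The other worries seem smaller. The methylene spacer separates the amide nitrogen from the carbon bearing the pyrazoles, so ready elimination of a ring is unlikely. Copper arrives afterward and cannot disturb polymerization. Seventy degrees suits both initiation and precipitation, and the azo initiator avoids the acidification by persulfate that promotes vinylcaprolactam hydrolysis.

I would use 9.5 millimoles of vinylcaprolactam, 0.5 of ligand and 0.25 of methylenebisacrylamide in 100 milliliters of degassed water overall. Heat the vinylcaprolactam with half the crosslinker to 70 °C and add 0.1 millimole of initiator. At first turbidity, feed the ligand and remaining crosslinker, dissolved with minimal ethanol, over about ten minutes, aiming to finish while vinylcaprolactam remains. Continue for two hours and dialyze as usual. Check ligand incorporation by NMR, and measure size distributions at 20 and 45 °C after copper loading, since bound charge could shift the collapse. I am fairly confident of obtaining responsive particles, but less sure that collapse will outweigh the faster chemistry on warming.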